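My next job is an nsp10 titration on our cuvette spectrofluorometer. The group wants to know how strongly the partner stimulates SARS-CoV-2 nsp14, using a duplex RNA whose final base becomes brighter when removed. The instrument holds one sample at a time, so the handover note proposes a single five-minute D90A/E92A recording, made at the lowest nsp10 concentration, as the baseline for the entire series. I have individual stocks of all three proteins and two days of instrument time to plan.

I should use RNA without enzyme as the baseline and measure the mutant as a sample, especially at the top of the titration. D90A/E92A may retain nsp10-dependent activity, so a short trace with little partner could miss it. Other labs detect no cleavage even with plenty of enzyme, and nobody has established why results differ. Only a pilot will tell me how ours behaves.

1. I will begin at 30°C with about 10 µM duplex, 2 mM magnesium, 0.01–0.1 µM nsp14 and ten times as much nsp10, then vary the partner. The 2-aminopurine settings are 310 nm excitation and 380 nm emission.
2. I will read equimolar intact RNA and free reporter in the same cuvette. The fraction converted is then (F − F_RNA)/(F_free − F_RNA).
3. I will keep the terminal reporter, which needs only one excision. A penultimate one needs two and would add a lag that could pass for inactivity.
4. I will record the mutant and blank long after wild type levels off. I will compare linear slopes per unit enzyme, noting any lag, because a late endpoint lets a weak enzyme catch up.
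5. I will confirm that the stocks were purified separately, then run nsp10 alone, each nsp14 alone and each mixture at matched concentrations. These runs get priority on the instrument. An RNase in the nsp10 stock would also give more signal as I add more partner, so the titration alone cannot identify the source. Comparable activity in one component suggests contamination, while activity confined to the mixture supports intrinsic catalysis. Wild-type carryover would still be possible, so I will run the mutant first and clean the cuvette thoroughly, though that cannot fix carryover during purification.
6. I will check the same preparation by gel or FRET. Alongside the wild-type stimulation curve, I will report mutant activity as detected or not detected relative to the enzyme-free blank, giving the conditions and detection limit.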